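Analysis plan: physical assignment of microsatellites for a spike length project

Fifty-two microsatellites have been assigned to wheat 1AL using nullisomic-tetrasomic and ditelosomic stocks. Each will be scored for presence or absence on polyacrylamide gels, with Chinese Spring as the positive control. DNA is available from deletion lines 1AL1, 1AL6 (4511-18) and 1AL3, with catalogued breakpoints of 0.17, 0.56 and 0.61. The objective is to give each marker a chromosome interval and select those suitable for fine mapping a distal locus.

Intervals will rest on 1AL1 and 1AL3: centromere–0.17 if both amplify, 0.17–0.61 if only 1AL3 does, and 0.61–1.00 if neither does. Line 1AL6 will be supplementary, because it retains some 0.61–1.00 markers despite its nominal breakpoint. Its bands cannot establish a proximal position or exclude a candidate.

Since that behavior is sparsely documented, we will first test nesting across all three lines, including several dispersed distal controls. Markers missing from a longer arm must be missing from all shorter arms. Any line reproducibly violating this for several markers will define no boundary.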